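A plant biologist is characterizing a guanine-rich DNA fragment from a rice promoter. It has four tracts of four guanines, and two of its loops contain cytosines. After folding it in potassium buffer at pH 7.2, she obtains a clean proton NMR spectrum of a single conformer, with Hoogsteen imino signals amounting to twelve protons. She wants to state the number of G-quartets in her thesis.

**1. Why is it too soon to write "three"?**

The loop cytosines might pair over a fourth quartet. Their protonation exchange can broaden its four iminos beyond detection around neutral pH, and cooling may not slow the motion enough to reveal them. This explanation rests on limited evidence, so she must test her own fragment.

**2. What should she measure?**

She should adjust the same folded sample to about pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, recording each spectrum at 25 °C and never reannealing. At the fullest imino intensity, probably below pH 6, she divides the total Hoogsteen imino area by four times the average resolved one-proton area. Areas capture overlapping protons that peak counting misses. High-pH spectra only corroborate, because iminos also exchange with water.

**3. When would sixteen protons in acid establish four quartets at pH 7.2?**

The remaining fingerprint must persist throughout the titration, with no new aromatic peak set suggesting refolding. Cyclic H1–H8 NOEs at the acidic pH should also confirm all four quartets.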